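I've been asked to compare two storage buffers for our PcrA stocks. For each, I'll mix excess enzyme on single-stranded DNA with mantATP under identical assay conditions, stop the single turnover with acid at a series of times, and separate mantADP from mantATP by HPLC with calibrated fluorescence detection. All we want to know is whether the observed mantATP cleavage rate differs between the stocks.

Do I need a second analog? That would matter if I were inferring steps from the fluorescence of nucleotide on the enzyme, where one label can miss a phase. Here acid releases everything before detection, so bound and free product are both counted, whatever mant senses in the active site.

I'll plot mantADP/(mantADP + mantATP) against time, fit the exponential, and compare rates and uncertainties across replicates. Neither a product Kd nor an ATPγS control is needed. I'm going ahead with mantATP alone and reporting its observed cleavage rate for each stock.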